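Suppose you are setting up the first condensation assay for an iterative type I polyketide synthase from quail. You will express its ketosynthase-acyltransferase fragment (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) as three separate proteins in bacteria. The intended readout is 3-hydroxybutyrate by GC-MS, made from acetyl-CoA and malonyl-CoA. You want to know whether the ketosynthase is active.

1. **Run quail ACP and *E. coli* ACP in parallel.** In the dissected duck synthase ApPKS, the native carrier is loaded but produces no detectable condensation product, whereas the bacterial one supports product formation. Should quail share that behavior, its own carrier would make a functional KS look dead.
2. **Equalize holo-ACP.** Only this form has the phosphopantetheine arm that holds substrate.
3. **Verify carrier loading and acetyl priming of KS by mass spectrometry.** Condensation needs both. If either is missing, first try additional active AT, or preload armless apo-ACP using acyl-CoA and the transferase Sfp.
4. **Assemble 50 µL reactions.** Use 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Controls without KS and with the inhibitor cerulenin reveal background. Leave for three hours at room temperature.
5. **Release the tethered product.** Heat in 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry, treat with methoxyamine and silylate. Identify the peak against a standard.
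6. **Follow up a bacterial-only signal.** Changing the KS catalytic cysteine to alanine must abolish it, to exclude host enzymes. Also omit KR and seek quail acetoacetyl-ACP by phosphopantetheine-ejection mass spectrometry, which resolves its 2 Da difference from malonyl-ACP. Finding it points to failed reduction, so assay without KR. Its instability makes absence inconclusive.
7. **Follow up two blanks.** Check that KR reduces each acetoacetyl-ACP, then suspect the KS fragment.

*"Can I count on the bacterial carrier working with quail?"*

No. It works for the duck domains, but how far that extends to other synthases is unsettled. Run both, keep quail ACP if it gives product, use bacterial ACP if it alone passes the controls, and move to intact enzyme if neither does.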